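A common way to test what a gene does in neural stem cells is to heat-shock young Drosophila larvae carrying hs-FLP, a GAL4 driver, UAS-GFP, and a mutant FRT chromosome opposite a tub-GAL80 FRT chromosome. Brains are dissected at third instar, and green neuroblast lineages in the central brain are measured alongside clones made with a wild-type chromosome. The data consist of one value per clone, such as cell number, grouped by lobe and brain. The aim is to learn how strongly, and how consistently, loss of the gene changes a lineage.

Genotype is being inferred here from loss of GAL80 repression in central brain neuroblasts, where that loss has two sources. Recombination removes GAL80 and makes the cell homozygous mutant. Alternatively, a neuroblast stops expressing an intact transgene and passes that state to its progeny, which turn green while remaining heterozygous. The mechanism is unknown. Such lineages can make up roughly a fifth of clones, but insertions differ widely.

Let f be their share, C the control mean, and M the mutant mean. If heterozygotes are normal, averaging all green clones gives

observed = f × C + (1 − f) × M.

The measured effect therefore shrinks by the factor 1 − f, and a fully penetrant defect looks partial. If uninduced animals have b clones per lobe, induced animals have m, and induction leaves background unchanged, then

f ≈ b/m, and M ≈ (observed − f × C)/(1 − f).

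Identifying false clones directly avoids these assumptions, so the first step matters most.

1. Reserve a channel for the gene product or a GAL4-independent marker distal to the FRT on the GAL80 arm. True clones lose the marker. Brightness, shape, another UAS reporter, and absent GAL80 RNA cannot establish genotype.
2. Use one GAL4 copy, since two raise background. A second GAL80, distal to the FRT on the same arm, reduces background but may not eliminate it.
3. Measure b in siblings without heat shock, including empty lobes. Ideally, also examine heat-shocked larvae lacking FLP, because leaky FLP makes real recombinants.
4. Match controls for insertion, age, food, temperature, and genetic background.
5. Call genotypes blind to phenotype, analyze verified mutants, and report how many clones failed. Never discard a clone for looking normal.
6. If verification is impossible, calculate M, bootstrap over brains, and present it as a sensitivity analysis beside the raw value.

A normal-looking fraction near f is compatible with full penetrance.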